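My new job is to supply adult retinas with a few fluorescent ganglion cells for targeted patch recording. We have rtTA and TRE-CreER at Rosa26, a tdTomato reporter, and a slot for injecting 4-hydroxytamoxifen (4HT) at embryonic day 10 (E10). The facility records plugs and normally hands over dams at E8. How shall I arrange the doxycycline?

By handover, the inducible promoter would have spent eight days of development switched off. Disuse at that stage can cost a promoter its responsiveness, probably through epigenetic silencing, so a late inducer may find nothing to work on.

For me, that would mean too little CreER, and dark retinas on the rig weeks later. I'd be inclined to blame the injection, but more 4HT can't activate protein that isn't there.

This driver needs doxycycline started at E2–E4 for sparse labeling, and after about E5 it's too late. I'll ask the facility to put every plugged female on it at E3, accepting that some won't be pregnant. I'll pilot 1 mg/mL in water through E11, with doxycycline-only litters for background. The injection can stay at E10, and I'll titrate its dose for my reporter once that early start is in place.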